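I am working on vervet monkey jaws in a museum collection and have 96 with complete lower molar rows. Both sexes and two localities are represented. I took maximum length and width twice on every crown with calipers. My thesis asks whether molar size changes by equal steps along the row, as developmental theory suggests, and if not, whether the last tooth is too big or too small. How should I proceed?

The usual approach is to choose one size measure and announce a verdict, but another measure can reverse that verdict on the very same teeth. A broad second molar raises the predicted area of the third, and a narrow third molar lowers its observed area, while neither affects the lengths. Neither measure has been shown to be superior, so carry both through this test of the inhibitory cascade.

1. Average your replicates, using their differences to estimate error. Build a length table and a length × width table for identical specimens. Add outline areas if crowns are irregular, but retain length.

2. Compare sexes and localities before pooling. A coefficient of variation above about 15% in a size ratio is a rough warning of a mixed sample, unless third molars are sometimes absent.

3. In each table, calculate D = (M3 − 2M2 + M1)/M1 for every monkey and bootstrap a 95% interval for the mean. Positive values mean larger than predicted.

4. For each measure, regress M3/M1 on M2/M1 by reduced major axis, expecting slope 2 and intercept −1.

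5. A sample can sit near that line without varying along it, so also test these equalities, allowing for measurement error:
   - Var(M3) = 4Var(M2) + Var(M1) − 4Cov(M1,M2)
   - Cov(M1,M3) = 2Cov(M1,M2) − Var(M1)
   - Cov(M2,M3) = 2Var(M2) − Cov(M1,M2)

   You need at least 40–50 complete rows per group tested. Don't fill gaps with loose teeth, since composite rows usually inflate variance.

6. Most importantly, state the direction for each measure. Say simply "too big" or "too small" only if both intervals for D clear zero on the same side. Failing that, inspect width ratios before suggesting a developmental cause.

Evidence for reversal comes from a single rodent species, so let your own two analyses show whether it occurs in vervets.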